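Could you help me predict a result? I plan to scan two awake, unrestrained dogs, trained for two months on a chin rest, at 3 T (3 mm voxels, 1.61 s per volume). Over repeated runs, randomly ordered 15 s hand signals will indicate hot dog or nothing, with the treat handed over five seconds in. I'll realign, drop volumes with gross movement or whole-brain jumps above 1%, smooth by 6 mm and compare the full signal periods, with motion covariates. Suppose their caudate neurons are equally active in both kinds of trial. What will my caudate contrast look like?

I'll start with the timing. Fifteen seconds is about nine volumes, and the treat arrives after three. The blood response takes roughly four to six seconds to peak, so most of the useful reward signal coincides with taking, chewing and swallowing food, while the other trials stay quiet.

Could anticipatory fidgeting matter? It could, but chin rest training should keep it small beside eating, which probably moves the head by millimetres and shifts the jaw and tongue for several seconds. The caudate is only a few voxels wide and borders a ventricle. A residual 0.3 mm shift across a 20% intensity boundary changes a voxel by roughly 2%, perhaps 0.5–1% after smoothing. A real response might be only 0.2–0.5%.

Would the cleanup catch that? It removes the worst volumes, but local changes can easily pass a 1% whole-brain threshold. Realignment and motion covariates also cannot fully correct disturbed spin history or field changes from licking and swallowing. These errors recur on reward trials, so they won't average away. Stricter censoring leaves mainly the first three reward volumes, when the response has barely risen, to set against nine from the other trials.

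So I expect a noisy contrast with spurious differences around the caudate and ventricles, potentially as large as real activation, despite equal neural activity. I can't predict their sign, which may differ between dogs. I would delay the treat until a jittered 10–15 seconds after cue onset, compare only matched periods before delivery, and model eating separately, allowing time to resettle.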